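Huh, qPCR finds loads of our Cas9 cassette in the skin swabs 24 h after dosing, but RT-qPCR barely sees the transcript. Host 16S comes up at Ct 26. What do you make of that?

Most likely, much of that DNA is leftover dose sitting on the skin. qPCR counts cassette in undelivered particles and dead cells as readily as in live recipients, so abundant DNA doesn't demonstrate delivery. If the construct kills its target, successful recipients may also be long gone by 24 h.

If you dosed intact skin in plain liquid, suspect drying too. A small dose can dry in about 15 minutes, and dehydrated bacteria probably express little Cas9 even after receiving the DNA.

The other strong contender is sensitivity. Assuming that Ct 26 is from cDNA, you have very little bacterial RNA. An ordinary mRNA can run 10 to 15 cycles behind 16S, putting Cas9 at Ct 36 or beyond even when expressed properly. If the 26 is from DNA, it says nothing about RNA recovery. A promoter that is weak on skin is possible, but I'd put it last.

First, test the existing RNA for a host-specific housekeeping mRNA such as gyrB, with no-RT controls for both it and Cas9. With so much cassette around, your faint signal could be DNA carryover, so repeat the DNase treatment if the no-RT is within about five cycles. If gyrB is also barely detectable, the cells may be inactive or the yield poor. Improve recovery by pooling swabs, putting them straight into lysis buffer, bead beating and using gene-specific RT primers. If gyrB is solid, Cas9 transcript really is scarce in that population.

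Next time, sample at about 2, 6 and 24 h using a nontargeting guide so recipients survive. If you used liquid, compare it with the same dose in an antimicrobial-free hydrogel that keeps the site moist for hours. Include dosed skin without the host to measure leftover input, and a broth delivery as the positive control. If the cassette has a marker, plate washed cells with and without selection to get the fraction that received it. Few recipients means delivery needs work, while plenty of recipients on moist skin with good RNA and little transcript would justify changing the promoter.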